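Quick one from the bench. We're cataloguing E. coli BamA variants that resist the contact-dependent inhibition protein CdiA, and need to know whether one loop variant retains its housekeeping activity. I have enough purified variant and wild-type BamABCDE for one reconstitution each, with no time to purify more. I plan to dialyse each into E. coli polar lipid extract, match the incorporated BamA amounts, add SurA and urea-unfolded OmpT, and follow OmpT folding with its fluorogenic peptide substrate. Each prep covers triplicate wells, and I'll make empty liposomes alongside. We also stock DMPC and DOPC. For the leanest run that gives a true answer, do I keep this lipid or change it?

With only one reconstitution per protein, what matters is whether the membrane lets OmpT activity report on BamA. E. coli polar extract is rich in phosphatidylethanolamine and also contains phosphatidylglycerol and cardiolipin, a mixture that strongly hinders unassisted insertion of outer membrane proteins. That would be a nuisance if you wanted spontaneous folding, but here it keeps the background low while still supporting BAM-catalysed assembly.

Your other lipids offer no clear gain. DMPC forms thinner bilayers that admit barrels more readily, particularly near its phase transition, so it could raise the background or make an impaired variant look competent. DOPC is fluid and convenient, but it drops the native headgroups without solving any problem in your design.

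The readout is indirect, so I also considered whether fluorescence could mislead you. Unfolded OmpT is inactive, and your empty liposomes, given the same SurA, OmpT and peptide, will show any cleavage that does not require BAM. OmpT activity is influenced by lipopolysaccharide, but both preparations share the same lipid and substrate, so that should affect the signal size without favouring either. Residual urea is likewise common to both.

Unequal incorporation is the likeliest way to manufacture a difference, and you are already matching incorporated BamA. Orientation and vesicle size may still vary somewhat, and triplicate wells will not capture that variation between reconstitutions. This limits how finely you can rank the two, but it is unlikely to disguise the difference between substantial activity and a dead complex, and changing lipid would not remove it.

Keep the E. coli polar lipid extract and run the experiment as planned, with wild type, variant and empty liposomes side by side. I am confident this is the right membrane for telling whether your variant retains its folding activity.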